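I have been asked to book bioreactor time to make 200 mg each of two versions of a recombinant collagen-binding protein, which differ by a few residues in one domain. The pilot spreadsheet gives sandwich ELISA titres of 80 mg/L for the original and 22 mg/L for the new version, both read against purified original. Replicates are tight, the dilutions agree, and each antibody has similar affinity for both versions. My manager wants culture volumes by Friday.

The volumes depend on that 22 mg/L, which assumes both versions give equal signal per milligram. Nothing here tests that. The affinities describe each antibody alone, whereas the detector must bind protein that is already captured, and capture might alter its epitope even from another domain. A constant bias would leave replicates and dilutions looking perfect. Such errors can reach about fourfold, enough to explain this whole gap, though the evidence is too thin to predict ours.

Before booking, I will purify a little of each version from the pilot harvests and measure its concentration by A280. I will dilute both in blank culture medium on one plate, fit four-parameter logistic curves and check parallelism. At each dilution I will calculate r = apparent concentration against the original's standard / known concentration.

If r is constant, the new version's titre is 22 / r mg/L. Otherwise I must reassay the harvest against its own standard. Known additions at about five levels over several days should confirm recovery. I will book extra volume only for whatever shortfall survives.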